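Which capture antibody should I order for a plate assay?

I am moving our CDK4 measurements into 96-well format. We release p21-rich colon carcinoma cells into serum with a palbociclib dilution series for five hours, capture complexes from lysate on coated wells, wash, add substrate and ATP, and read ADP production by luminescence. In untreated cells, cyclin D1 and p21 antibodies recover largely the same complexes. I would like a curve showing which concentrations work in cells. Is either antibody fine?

Most people would coat with anti-cyclin D1 and look for falling luminescence. That curve may stay flat at effective doses. Washing should remove palbociclib, and cyclin-captured CDK4 can retain both activity and T172 phosphorylation. Both decrease in p21-captured material. Treatment apparently leaves the active complexes p21-free, so the overlap you see in untreated cells does not make the antibodies interchangeable.

Build your dose curve from whole-lysate pRb phospho-T826 divided by total pRb, at a G1 time confirmed by DNA labeling. Then load each lysate into separate cyclin D1, cyclin D3 and p21 wells. Measure captured CDK4, cyclin and p21, and report recovery beside activity per CDK4. For phosphorylation, run scaled-up captures on two-dimensional gels and divide the most acidic CDK4 form by the total.

Don't select doses from p21 wells alone, since CDK2 or CDK7 inhibition also lowers that signal. Roscovitine throughout stimulation provides a control for losing cyclin-bound phosphorylation.

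The supporting evidence is qualitative and from one line. Check that treated lysate retains cyclin D1-associated activity after p21 depletion.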